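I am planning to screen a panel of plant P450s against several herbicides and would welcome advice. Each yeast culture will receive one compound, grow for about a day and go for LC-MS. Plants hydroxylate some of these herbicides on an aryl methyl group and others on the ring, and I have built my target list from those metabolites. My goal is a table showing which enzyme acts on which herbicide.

Widen your target list first. For each herbicide, allow for ester hydrolysis and ask whether hydroxylation would give a primary alcohol. If so, add 15.995, 13.979 and 29.974 Da to the parent, hydrolyzed where appropriate, to cover the alcohol, aldehyde and acid. During long feeding, the effectively irreversible last step can remove all detectable alcohol despite the yeast's reductases, so your present list could miss active enzymes.

For pinoxaden with CYP81s, expect the acid. For other aryl methyl compounds, keep both alcohol and acid in play, because the evidence is limited and some alcohols persist. Phenols and secondary alcohols cannot take this route. Search the medium for small peaks above empty-vector levels and verify them by MS/MS or standards.

Next, give your table separate columns for cultures and microsomes, and repeat every negative in the other system. Either can overlook real activity. Include an easy substrate to show that each enzyme functions, but do not let it replace the second assay. If the columns conflict, use equal doses and measure cellular uptake.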